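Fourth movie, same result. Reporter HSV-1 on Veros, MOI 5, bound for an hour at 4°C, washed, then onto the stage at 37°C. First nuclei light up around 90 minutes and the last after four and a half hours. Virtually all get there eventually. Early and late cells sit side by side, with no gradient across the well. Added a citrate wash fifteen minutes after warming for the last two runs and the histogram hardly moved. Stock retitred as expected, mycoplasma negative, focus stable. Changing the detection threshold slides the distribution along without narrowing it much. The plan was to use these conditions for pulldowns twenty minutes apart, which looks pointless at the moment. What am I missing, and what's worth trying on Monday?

You're probably seeing HSV's normal variation after entry. Cold binding and citrate synchronise penetration, but cells still differ in genome dose and readiness to transcribe.

- On Monday, shift cold-bound cells straight to 39°C and hold them there, as warmer infection tightens onset. Compare the time from 10% to 90% positive with 37°C. Measure the medium itself, because stages often run cool, which delays and spreads onset.
- Film MOI 5, 20 and 50 in each run. About 20 should help modestly, even though 5 infects nearly everything.
- Heat affects host transcription and some reporter promoters, so confirm with ICP4 staining, include 39°C mocks, and check that your interaction survives both changes.
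- If neither suffices, infect in 50 to 100 µg/ml cycloheximide and wash out at three hours. This aligns translation, but exaggerates immediate early expression.

Pilot the pulldowns hourly. If you need twenty-minute resolution, crosslink and sort by reporter intensity, or follow a movie with proximity ligation and align each cell to its own onset.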